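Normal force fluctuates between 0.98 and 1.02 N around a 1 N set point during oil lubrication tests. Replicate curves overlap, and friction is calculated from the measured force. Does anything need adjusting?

No, nothing needs adjusting. A fluctuation of ±0.02 N at 1 N is normal for a moving contact, and usually comes from slight runout and the force controller making corrections. Because you calculate friction from the measured force, the variation is already largely accounted for. The friction coefficient itself depends only weakly on load, so a 2% swing would typically shift it by around 1% or less, and much of that averages out within each point. Your overlapping replicates confirm that it isn't costing you precision.

I'd leave the controller settings alone, since tightening the response can make it hunt and add noise. For the next runs, ordinary good practice is enough:

1. Zero the normal force with the surfaces apart once the temperature has settled, because a zero offset won't show up as a departure from the set point.
2. Keep the same averaging time and controller settings throughout the series, so that the curves remain comparable.
3. Save one of these force traces with its friction curve, as a reference for how the instrument behaves when all is well.

It would only be worth another look if the swings grew to around 5 to 10%, the mean moved away from 1 N, or the replicates began to separate. In that case, a ripple once per revolution would suggest reseating the ball or specimen.

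In your methods, you can report that the normal force was held at 1.00 ± 0.02 N (range) and that friction coefficients were calculated from the measured force.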